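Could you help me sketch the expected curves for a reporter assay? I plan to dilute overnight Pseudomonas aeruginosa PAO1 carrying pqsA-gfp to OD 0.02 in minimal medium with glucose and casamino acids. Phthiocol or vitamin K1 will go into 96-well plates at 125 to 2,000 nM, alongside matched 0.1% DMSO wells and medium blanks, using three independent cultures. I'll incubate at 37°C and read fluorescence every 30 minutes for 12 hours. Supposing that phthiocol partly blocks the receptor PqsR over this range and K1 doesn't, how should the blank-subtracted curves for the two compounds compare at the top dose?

Let's start with what the reader sees: GFP per cell multiplied by cell number, plus background. As the culture grows, it makes HHQ and PQS, which activate PqsR and drive their own synthesis. We therefore expect a lag, a steep rise and then a levelling off.

Could we get a lower curve with no receptor block at all? Slower growth would do it, and quinones can cause redox stress. However, 2 µM phthiocol is only about 0.4 µg/mL, and PAO1 tolerates far more of its own redox-active pyocyanin, so meaningful growth inhibition is unlikely. Reading OD600 alongside would confirm that. Could the compound's colour hide GFP? We would need absorbance of around 0.1, and we have roughly 0.01 or less. Bacterial autofluorescence survives subtraction of a medium blank, but it should mostly add a floor beneath an induced reporter. Without PqsR blockade, then, all three curves should nearly coincide.

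So at 2,000 nM, we draw K1 on top of the DMSO curve. Phthiocol starts at the same baseline, rises more slowly and perhaps a little later, and stays below both through induction while remaining above background. The gap should be clearest from late exponential into early stationary phase, and should shrink at lower doses.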